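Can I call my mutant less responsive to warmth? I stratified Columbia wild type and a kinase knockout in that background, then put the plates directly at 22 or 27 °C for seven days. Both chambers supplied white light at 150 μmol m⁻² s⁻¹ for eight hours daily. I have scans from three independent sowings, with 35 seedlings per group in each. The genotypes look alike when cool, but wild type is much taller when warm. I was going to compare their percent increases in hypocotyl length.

Your eight-hour day is the deciding detail, and it means your plan is fine. Bright white light causes trouble when seedlings are warmed from germination in continuous light or long days. There, CRY1 can mask so much of the wild-type response that a defective mutant is hard to recognize, and the remedy is to dim to about 10 μmol m⁻² s⁻¹ or start with four cool days. Your seedlings get sixteen-hour nights. In short days, warmth can roughly triple wild-type length even at 150. Day-length effects vary between setups, but your tall warm controls show that the assay works in yours.

Go ahead with the scans you have.

1. Set the image scale and trace each hypocotyl from the root junction to the base of the cotyledons, ideally without knowing its genotype. Keep at least 30 measurable seedlings per genotype and temperature in each sowing.

2. Find the mean length, L, of every group, keeping the three sowings separate.

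3. For each genotype in each sowing, calculate percent increase as 100 × (L27 − L22)/L22.

4. Divide the knockout's percent increase by that of wild type from the same sowing. A relative response of one means that they respond equally, and a value near zero means that the knockout hardly responds.

5. Show all three relative responses with their mean and uncertainty. The sowings are your biological replicates.

6. Report absolute lengths alongside the percentages. A tall cool baseline lowers the percentage even when the added length is unchanged, so confirm that the genotypes really are similar at 22 °C.

If the knockout falls consistently below wild type, you can say that it has reduced warmth-induced elongation under these short-day conditions. State the intensity, day length and schedule with that claim. You have no need to repeat the experiment with dimmer lamps or cool pre-growth.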